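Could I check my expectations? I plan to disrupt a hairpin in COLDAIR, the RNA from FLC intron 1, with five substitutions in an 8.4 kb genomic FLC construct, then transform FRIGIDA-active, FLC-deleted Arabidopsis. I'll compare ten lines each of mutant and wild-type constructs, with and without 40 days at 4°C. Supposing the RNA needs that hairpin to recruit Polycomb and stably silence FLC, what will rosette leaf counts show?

Let's start with what a leaf count measures. It tells us how long the apex kept making leaves before flowering, which in this background largely follows FLC activity. With active FRIGIDA and no endogenous FLC, the transgene supplies the brake. Cold turns it down, and Polycomb keeps it down after we return the plants to warmth. If that memory fails, FLC rebounds and we count more leaves.

Could the five substitutions also damage a DNA element? Intron 1 does contain sequences needed for silencing, so a direct hit could give the same late flowering even if the RNA did nothing. That would require these few bases to overlap an important site, which is possible but not something we have reason to expect. It also would not reverse our prediction, since we are supposing that the hairpin is required. It matters only when we argue backwards from phenotype to mechanism, where compensatory substitutions that restore pairing and silencing would strengthen the case.

Could insertion effects hide the difference? A weakly expressed transgene gives early flowering whether or not silencing works. However, our unchilled plants reveal such lines, and ten independent lines per construct should expose a substantial defect above the scatter. Forty days of cold is also normally enough for a strong response in the usual Columbia FRIGIDA background. If the hairpin were dispensable and the DNA unharmed, both sets would accelerate alike.

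So we expect both constructs to give late flowering without cold, at roughly 50 to 80 or more rosette leaves in long days. After cold, wild-type lines should drop to roughly 15 to 30, while mutant lines should remain clearly later, shifted towards their unchilled counts. They may still accelerate somewhat, because initial repression and FLC-independent responses to cold can persist. The signature is a smaller cold-induced fall in leaf number in the mutant lines, and your design should show it.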